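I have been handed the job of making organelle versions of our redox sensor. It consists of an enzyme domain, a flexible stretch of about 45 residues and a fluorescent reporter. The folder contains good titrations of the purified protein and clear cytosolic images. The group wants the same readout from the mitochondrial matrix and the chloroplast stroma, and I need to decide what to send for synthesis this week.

My instinct is to add targeting peptides and change nothing else, but none of these data tests import. A long flexible linker can keep an otherwise sound sensor out of both organelles. I will therefore vary length first, ahead of peptide strength or linker composition. For each organelle, I will order a version with about 30 residues and the original, sharing one targeting peptide. Thirty is only a starting point, borrowed from the NADPH sensor NTRC–roGFP2. I need to check localization against organelle markers and repeat the titration, since excessive shortening could hinder contact between the domains.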